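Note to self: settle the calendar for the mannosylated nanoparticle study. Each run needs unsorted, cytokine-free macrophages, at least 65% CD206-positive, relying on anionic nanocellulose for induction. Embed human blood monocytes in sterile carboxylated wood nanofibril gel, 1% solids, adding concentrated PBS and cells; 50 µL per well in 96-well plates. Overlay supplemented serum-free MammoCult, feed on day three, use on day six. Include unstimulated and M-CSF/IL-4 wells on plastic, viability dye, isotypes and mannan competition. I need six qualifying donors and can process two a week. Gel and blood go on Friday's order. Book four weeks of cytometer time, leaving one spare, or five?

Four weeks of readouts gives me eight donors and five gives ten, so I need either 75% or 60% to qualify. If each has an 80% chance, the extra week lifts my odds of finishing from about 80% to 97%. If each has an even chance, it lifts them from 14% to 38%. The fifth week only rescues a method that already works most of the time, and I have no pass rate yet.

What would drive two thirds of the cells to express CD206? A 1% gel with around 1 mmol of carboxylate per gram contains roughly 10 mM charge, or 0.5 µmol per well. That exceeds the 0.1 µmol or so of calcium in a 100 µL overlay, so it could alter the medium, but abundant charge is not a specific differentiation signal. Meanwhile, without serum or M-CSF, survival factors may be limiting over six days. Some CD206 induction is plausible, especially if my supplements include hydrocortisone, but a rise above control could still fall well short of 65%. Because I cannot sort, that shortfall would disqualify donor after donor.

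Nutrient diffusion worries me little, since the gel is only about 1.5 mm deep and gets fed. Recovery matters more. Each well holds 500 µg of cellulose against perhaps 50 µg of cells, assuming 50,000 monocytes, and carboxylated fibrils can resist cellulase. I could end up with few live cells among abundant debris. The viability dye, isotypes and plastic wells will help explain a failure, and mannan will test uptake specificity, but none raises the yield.

Nor does any of them raise the positive fraction. If charge is not itself the signal, the group carrying it might be, and I have picked carboxylate without a reason to prefer it to phosphate or sulfate. No calculation will rank those surfaces for me.

What is known comes from culturing cells in them, and the evidence is still thin. Carboxylated gel can give only about 40% CD206-positive cells and sulfated gel fewer, whereas phosphorylated gel of similar stiffness can give about 80%. The mechanism is unresolved. The formulation found to work is 0.5% solids with about 0.8 mmol of phosphate per gram, barely diluted by adding one part 10× PBS to 19 parts gel and then one part concentrated cells to 20 parts of that.

Friday's order will be for that phosphorylated gel, and I will book four weeks from the first harvest. The first two donors will also get a few carboxylated wells to show whether the difference holds here. I will confirm adequate live yield and at least 65% CD206 in the phosphorylated wells before drawing further blood.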